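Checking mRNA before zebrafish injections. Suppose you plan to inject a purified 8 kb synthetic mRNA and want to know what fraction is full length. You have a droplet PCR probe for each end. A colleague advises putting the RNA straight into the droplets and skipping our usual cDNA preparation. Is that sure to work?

Yes, this approach can nearly match electrophoresis at that length, although labs get differing results and you must confirm it here. Making cDNA first with hexamers or oligo(dT) can miss half or more of the intact molecules.

1. Run one-step RT-ddPCR with just the two end assays, so each molecule enters its droplet before being copied.
2. Keep positive droplets well below 20% to limit chance sharing.
3. Correct for the sharing that remains. Calculate λ = −ln(negative fraction) for end A, for end B and for any signal. Linked copies per droplet equal λA + λB − λany. Divide by the mean of λA and λB for the intact fraction.
4. Test replicates of a nearly intact batch, because one-step can also miss regions. Include a control without reverse transcriptase to reveal leftover DNA.
5. Compare with electrophoresis. If your figure is far lower, recheck that batch, since gels can overlook damaged ends, then change workflow or priming and retest.

Once the two measurements agree, assay your injection stocks.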